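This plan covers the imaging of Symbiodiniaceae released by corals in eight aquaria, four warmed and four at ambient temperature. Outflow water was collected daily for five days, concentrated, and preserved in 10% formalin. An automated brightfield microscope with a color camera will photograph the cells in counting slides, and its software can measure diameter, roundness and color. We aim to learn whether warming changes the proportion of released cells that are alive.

Cells will be classified by color after trypan blue staining. A roundness threshold would accept dead cells that remain whole. Preservation need not prevent staining from working, since symbionts fixed alive in 10% formalin reportedly stay golden-brown while previously dead ones become blue.

Support for this is narrow, so we will set color thresholds using healthy and heat-killed symbionts that have been concentrated, fixed and stored like the outflow. Known mixtures must then read correctly. Intactness will become the reported outcome only if the controls cannot be distinguished.

Concentrates will be homogenized for about five seconds under fume extraction and screened through 120 µm and 20 µm mesh. We will combine 30 µL of filtrate with 20 µL of 0.4% dye, staggering slides so that each is photographed at five minutes. Round objects of about 6–12 µm will be checked for organelles and a pyrenoid or accumulation body.

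The outcome is brown/(brown + blue) for each tank and day, with tanks as replicates. It describes status at fixation and does not establish that cells could divide.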